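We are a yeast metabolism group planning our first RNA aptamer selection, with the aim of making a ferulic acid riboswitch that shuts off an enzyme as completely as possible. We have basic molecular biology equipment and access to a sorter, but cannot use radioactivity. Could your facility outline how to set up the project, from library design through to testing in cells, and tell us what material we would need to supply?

We would use RNA Capture-SELEX, followed by sorting in yeast. Start with 1 nmol of library carrying 50 random positions split by a docking sequence. Run about ten rounds, lowering ferulic acid from 1 mM to 100 µM, counterselecting with p-coumaric acid and tracking elution by RT-qPCR. Capture can miss strong switches that bury their docking sequence, so also run ten separate rounds on ferulic acid resin, if coupling leaves its binding groups exposed.

Clone several enriched rounds into the 5′ UTR of GFP, with mCherry as reference. Sort bright without ligand and dim with it, then retest 200 clones. Include late column pools even if they look inactive, as they may hold rare winners. Single aptamers usually leak, so plan on mutagenesis and tandem copies without upstream AUGs.

Please supply about 1 g of ferulic acid, 100 mg of each competing metabolite, your strain and an enzyme assay. Check uptake and toxicity first, and delete FDC1 if it is functional, since its product decarboxylates ferulic acid.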